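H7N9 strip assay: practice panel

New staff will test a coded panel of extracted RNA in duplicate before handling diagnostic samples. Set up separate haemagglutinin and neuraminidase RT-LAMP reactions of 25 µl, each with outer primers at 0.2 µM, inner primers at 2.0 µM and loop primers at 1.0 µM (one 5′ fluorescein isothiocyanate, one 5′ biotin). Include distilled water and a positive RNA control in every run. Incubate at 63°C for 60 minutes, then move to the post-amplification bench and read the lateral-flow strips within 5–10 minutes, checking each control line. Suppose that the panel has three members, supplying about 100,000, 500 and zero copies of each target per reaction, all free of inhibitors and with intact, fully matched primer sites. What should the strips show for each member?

The strip detects product carrying both fluorescein and biotin, so both labelled loop primers must be incorporated for a test line to form. It is reasonable to ask whether these tags could slow amplification enough to lose the weaker panel member. They sit at the 5′ ends, however, and the polymerase extends from the 3′ ends, so they have little effect on priming. The unlabelled inner and outer primers also drive the core reaction, with the loop primers mainly accelerating it. A small delay might matter at a few copies or with a short incubation. Here, 500 intact, matched copies are comfortably above the usual limit of a working RT-LAMP assay, roughly tens to a hundred copies, and 60 minutes leaves ample time.

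The expected results are as follows.

The 100,000-copy member should show a test line and a control line on both haemagglutinin strips and both neuraminidase strips. Record it as H7N9 positive.

The 500-copy member should also show both lines on all four strips. Record it as H7N9 positive. Its test lines may be as strong as those of the higher member, because both reactions should reach a plateau. Do not use line intensity to estimate copy number.

The zero-copy member should show only the control line on all four strips. Record it as negative.

The water control must show only the control line, and the positive RNA control must show both lines. A strip without a control line is invalid and must be repeated. A test line with water or the zero-copy member suggests carry-over or non-specific amplification, while a missed 500-copy reaction calls for a check of pipetting, RNA handling, reagents and block temperature. Trainees pass when the controls are correct and the duplicates agree on two positive members and one negative.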